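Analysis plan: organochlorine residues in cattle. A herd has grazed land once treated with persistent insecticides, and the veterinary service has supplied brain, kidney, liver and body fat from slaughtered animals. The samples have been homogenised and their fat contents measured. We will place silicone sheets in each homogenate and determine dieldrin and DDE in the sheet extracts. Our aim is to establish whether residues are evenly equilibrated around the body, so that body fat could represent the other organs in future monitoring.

The primary outcome will be the silicone concentration corrected by each sheet's own weight gain. Sheets absorb lipid that contains residues, so amount divided by mass is too high, by a margin that depends on the organ. An evenly equilibrated animal could therefore appear uneven.

We will neither apply a shared factor nor predict uptake from fat content. Organs can differ twofold or more, and brain may give only half the gain of kidney despite being fattier. That expectation rests on sparse marine mammal evidence, so uptake in cattle must be measured afresh.

Preparation. Replicate sheets of two thicknesses between 125 and 350 µm will be solvent-cleaned, dried and weighed on a microbalance, since 100 mg of silicone may gain just 0.3 mg. Each jar will hold enough tissue to keep residue depletion below 5%.

Exposure. Jars will be held at 4 °C. In lean tissues, sheets will be moved to a fresh position eight to ten times daily for seven to nine days. Oily fat needs two to three days unmixed, but chilled beef fat is solid, so its exposure will be extended until the equilibrium check is met.

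Reweighing. Before extraction, each sheet will be wiped, briefly rinsed with water, dried and weighed. Its gain divided by its initial mass, m, gives f.

Calculation. We will use C = A/[m(1 + Kf)], with A the blank-corrected residue amount and K the compound's lipid/silicone partition coefficient. Where none is available, 23 will serve as an approximation. Lipid-based concentrations will be K × C.

Quality control. Both thicknesses must give the same corrected concentration. Procedural blanks and replicates will establish weighing noise, particularly for brain, where scatter may rival the gain. We note that weight gain is only a proxy for lipid.

Reporting. Organ ratios will be calculated within animals, with and without correction. A gain of 1.2% inflates a result by nearly 30%, against about 7% for a gain of 0.3%, so comparisons between organs with very unequal gains will change most.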